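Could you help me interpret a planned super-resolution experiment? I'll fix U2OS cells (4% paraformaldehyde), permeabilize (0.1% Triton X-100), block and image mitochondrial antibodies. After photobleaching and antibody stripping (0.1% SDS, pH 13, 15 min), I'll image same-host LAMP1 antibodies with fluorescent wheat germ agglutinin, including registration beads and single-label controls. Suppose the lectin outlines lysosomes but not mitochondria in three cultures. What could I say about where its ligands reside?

The two organelles are located at different stages: mitochondria before stripping, and lysosomes afterwards, alongside the lectin. Any stripping damage therefore need not cancel, because their potential ligands differ chemically.

Alkali can release O-linked sugars, including O-GlcNAc, and detergents extract glycolipids. To create the whole contrast, however, these treatments would have to erase a mitochondrial ligand pool comparable to the dense lysosomal glycan coat. That is unlikely. Alkaline elimination usually takes hours at room temperature, fixation retains much of the protein, and mitochondria carry little of the relevant sugar to begin with. The abundant N-glycans on lysosomal membrane proteins should survive well.

Residual first-round antibody could also attract the same-host secondary or the lectin. That would add signal to mitochondria, so it cannot explain their being dark.

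The justified reading is that accessible wheat germ agglutinin ligands are concentrated at LAMP1-positive lysosomes and late endosomes, and undetectable at mitochondria under these conditions. They are most plausibly GlcNAc- and sialic acid-bearing glycans on the luminal membrane face, although the images alone establish neither sidedness nor carrier identity. Sparse mitochondrial O-GlcNAc or extracted glycolipids remain possible, and a stronger claim of absence would require unstripped cells.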